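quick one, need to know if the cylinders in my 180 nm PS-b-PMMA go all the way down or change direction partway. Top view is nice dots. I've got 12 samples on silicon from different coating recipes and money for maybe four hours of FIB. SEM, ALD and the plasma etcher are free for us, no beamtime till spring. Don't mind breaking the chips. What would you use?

I'd cleave all 12 and use cross-sectional SEM, with your ALD tool infiltrating the PMMA with alumina for contrast. You may not need the FIB at all.

Run trimethylaluminum and water in static exposure mode at about 85 to 90 °C. Start with three cycles, holding each precursor for around five minutes with equally long or longer purges, since ordinary short pulses won't load 180 nm evenly. Nick the edge, snap the chip, and give the fresh face a brief oxygen plasma, perhaps 10 to 30 seconds, to recess the PS. Avoid ashing completely, because freed posts can lean and mislead you.

Image at 2 to 5 kV with the in-lens detector, both edge on and tilted slightly. Through cylinders run unbroken to the substrate, while turning ones show as bends, ovals or buried dots. Check several places, since a cylinder leaving the fracture plane can appear to stop.

Try one chip first and keep half of everything. If only the top shows contrast, cleave before infiltrating so the precursor enters from the side. If the film tears, snap it after chilling in liquid nitrogen. For a quicker but rougher screen, skip ALD and briefly plasma etch the cleaved face, which removes PMMA faster than PS.

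Save the FIB for one or two infiltrated samples that remain ambiguous.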